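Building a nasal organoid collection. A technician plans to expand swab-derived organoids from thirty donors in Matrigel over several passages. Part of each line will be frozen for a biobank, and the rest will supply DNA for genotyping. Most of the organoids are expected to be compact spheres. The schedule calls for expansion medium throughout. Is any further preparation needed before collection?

Solid growth matters when intact nasal organoids must supply beating cilia. Such projects should check locally whether a basal-medium interval helps, as reports vary between groups. Here the products are frozen stocks and DNA, neither of which requires cilia, and solid organoids passage well for months.

Feed and split the lines as usual. Freeze healthy, growing cultures in cryopreservation medium, record passage numbers, and test-thaw a vial. Wash the remaining organoids free of Matrigel and pellet them for extraction. The technician should keep every line in expansion medium until collection.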